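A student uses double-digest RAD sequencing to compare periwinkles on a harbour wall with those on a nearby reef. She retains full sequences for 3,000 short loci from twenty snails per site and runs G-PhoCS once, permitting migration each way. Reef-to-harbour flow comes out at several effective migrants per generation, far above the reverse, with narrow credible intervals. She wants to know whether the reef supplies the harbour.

**Do the narrow intervals settle it?**

No. Above approximately one migrant per generation, reruns can disagree in size and direction, probably because near-panmixia leaves little directional information. Each interval may describe just one competing explanation.

**What would justify her claim?**

She needs agreement among at least three independent chains. Replicated analyses of simulations matching her study must also recover one-way flow without making symmetric flow look lopsided.

**What can she say meanwhile?**

She can report high estimated gene flow whose direction is undetermined, treating both rates as uncertain, including the smaller one.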